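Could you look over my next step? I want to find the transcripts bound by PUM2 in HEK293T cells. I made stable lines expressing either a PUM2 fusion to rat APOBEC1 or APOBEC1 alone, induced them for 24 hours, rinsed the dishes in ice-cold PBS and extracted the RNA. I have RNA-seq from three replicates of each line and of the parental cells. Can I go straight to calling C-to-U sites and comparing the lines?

Data like yours arise when the fusion binds RNA inside a living cell and deaminates nearby cytosines, which are then read as T. Your edits accumulated during induction, so go ahead with the usual comparison.

Buffer becomes a concern when purified APOBEC1 fusion is added to RNA or fixed samples. There, 75 mM NaCl or cooling to 25 °C can leave no editing visible by Sanger sequencing, so reactions are run near 20 mM NaCl at 37 °C. Those limits rest on one construct, and results from other labs are mixed, so run a salt series if you ever use purified protein. They should not be applied to your cells, and a cold rinse cannot undo existing edits.

1. Align the reads and call C-to-T changes on the transcript strand.
2. Remove variants present in the parental cells.
3. Calculate T/(C+T) at well-covered positions.
4. Keep sites shared by all three replicates and edited more by the fusion than by APOBEC1 alone.
5. Check that the known PUM2 motif is enriched nearby.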